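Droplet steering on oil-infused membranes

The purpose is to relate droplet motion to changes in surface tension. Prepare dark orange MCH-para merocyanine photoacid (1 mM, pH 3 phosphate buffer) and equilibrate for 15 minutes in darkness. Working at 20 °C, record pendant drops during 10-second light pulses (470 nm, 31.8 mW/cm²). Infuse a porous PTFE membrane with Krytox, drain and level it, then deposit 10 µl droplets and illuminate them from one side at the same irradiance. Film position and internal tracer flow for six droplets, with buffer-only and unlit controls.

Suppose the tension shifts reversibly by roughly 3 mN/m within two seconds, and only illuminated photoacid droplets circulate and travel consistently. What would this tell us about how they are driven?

Let's follow the light into the droplet. The merocyanine absorbs it, closes to the spiropyran and releases a proton, changing the mixture available to adsorb at the interface. A dark orange solution attenuates blue light strongly over millimetres, so we expect more conversion on the lit side. Flow carries product away, but continued illumination and reversion in the shade can sustain the imbalance.

Much of the absorbed energy becomes heat, so could we be seeing thermal flow? Our buffer control cannot settle that, because it barely absorbs. A 10 µl droplet intercepts roughly 2 mW and has a heat capacity of about 0.04 J/K, giving around 0.1 K of warming in two seconds. Water's tension falls by about 0.15 mN/m per kelvin, so we would need roughly 20 K to explain 3 mN/m. Even a local difference of one degree would contribute little.

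Next we carry that tension change from the pendant drop to the membrane. Krytox forms a ridge around the droplet and may cloak it, so the molecules now meet oil where we measured them against air. That can alter the size of the response, but a liquid coating remains mobile and transmits stress. Even a tenth of the measured shift, acting across a few millimetres, gives a force scale of roughly a micronewton, which is appreciable on a lubricated surface with very little pinning. The tracers also show that circulation survives on the actual membrane.

We can therefore read the result as good evidence for photochemically driven Marangoni motion. One-sided switching creates an interfacial tension gradient, liquid at the interface flows towards higher tension, and the resulting circulation propels the droplet. The 3 mN/m establishes a fast, reversible response, although it need not equal the tension difference across the travelling droplet.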